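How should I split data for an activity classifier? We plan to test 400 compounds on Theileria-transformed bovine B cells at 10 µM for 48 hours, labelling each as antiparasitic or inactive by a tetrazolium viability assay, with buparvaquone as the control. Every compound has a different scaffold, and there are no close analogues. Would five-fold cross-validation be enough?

People will warn you about analogues leaking between folds, but you have none. Look instead at your labels, which name one effect and are assigned from another. Whenever detection needs a knock-on response, the negative class collects real positives that didn't provoke it. Coral toxicologists can label a solvent harmless because nothing bleaches or dies, although it makes the animals push out their digestive filaments, for reasons still unknown.

Your knock-on response is B-cell inhibition. The model would be trained to reject host-sparing antiparasitics, and cross-validation would reward it, since every fold shares the error.

A compound can remove about as much Theileria as buparvaquone does while the host keeps multiplying normally for days, so an "inactive" label needs a parasite measurement. Before splitting anything, image all 400 with DAPI and H3K18me1 staining, alongside vehicle and 50 ng/mL buparvaquone. Count parasite nuclei per cell in at least 50 cells per condition, over three experiments, and label by a cutoff such as three standard deviations below vehicle. Keep host count as a separate variable, and treat antiparasitic activity as missing for any compound with viability data alone.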